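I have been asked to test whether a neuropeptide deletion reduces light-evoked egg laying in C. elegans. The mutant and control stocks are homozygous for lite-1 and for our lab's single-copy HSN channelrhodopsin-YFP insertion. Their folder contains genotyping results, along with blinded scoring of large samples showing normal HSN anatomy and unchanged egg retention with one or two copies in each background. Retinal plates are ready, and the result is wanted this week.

My first thought is whether I can use the stocks directly. With wzIs30 I wouldn't, because homozygosity for that insertion spoils HSN development in some worms. A mutant might be more prone to this than its control, and I could then misread damaged neurons as missing peptide signaling. In that case I would mate homozygous males to hermaphrodites without the transgene and test the heterozygous daughters.

However, this is a different insertion, and the folder already holds the comparison that decides the matter. Anatomy and egg retention are normal at both doses, including in the deletion background. Crosses would cost me days and remove nothing, so I will use the homozygous stocks.

First, I will pick late L4 hermaphrodites from well-fed plates of each strain on the same afternoon. Some will go onto all-trans retinal and the rest onto plates without it, giving four groups of about 20 animals. I will keep them in the dark at the same temperature for 24 hours and have the plates coded so that I score blind.

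Next, I will give each worm 60 seconds of blue light at a fixed intensity, alternating between groups. I will write down the number of eggs and the time to the first one, marking any animal that lays none. The no-retinal groups will tell me whether illumination does anything without functional channelrhodopsin.

Then I will repeat the assay on separate days and compare the genotypes, reporting counts with confidence intervals, latency and the proportion that never responded.

If the mutant lays less, I will take that as evidence that the gene contributes to evoked laying, and propose rescue to confirm it. If it lays normally, I will suggest testing it with tph-1, since serotonin could be covering for the missing peptide.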